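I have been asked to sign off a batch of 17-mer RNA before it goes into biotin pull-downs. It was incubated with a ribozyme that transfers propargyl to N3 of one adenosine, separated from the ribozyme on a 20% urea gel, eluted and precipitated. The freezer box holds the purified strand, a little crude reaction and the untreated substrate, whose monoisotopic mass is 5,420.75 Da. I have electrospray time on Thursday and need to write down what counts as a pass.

This strand has been through a denaturing gel since it was alkylated at N3, so I should expect +28 Da. Simply adding propargyl would put my target 10 Da too high and make me fail a good batch. N3 alkylation makes C2 electrophilic, water opens the six-membered ring, and the formamide then loses its formyl group to leave a stable aminoimidazole. Stopping at the formamide would put me 28 Da too high.

First, I will list all three masses. The intact adduct adds 38.02 Da, giving 5,458.77. The formamide adds 56.03 Da, giving 5,476.78. The deformylated product adds 28.03 Da, giving 5,448.78.

Second, I will set 5,448.78 Da as the pass value for the purified strand, where conversion should be essentially complete. Fresh crude product should read 5,458.77 Da, although ours has been stored and may have changed.

Third, I will desalt and measure all three tubes. A 10 Da drop from crude to purified would support this pathway, and I should not label it dimethylation, formylation or alkyne damage.

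Fourth, I will react a small portion with biotin azide under copper catalysis and look for a gel shift. The aminoimidazole keeps its alkyne, so it should click.

If doubt remains, I will digest some RNA to nucleosides and run positive-mode LC-MS, extracting m/z 296.13 for the deformylated product, 324.13 for the formamide and 306.12 for the intact adduct. The 260 nm trace may show only a smaller adenosine peak, because the product seems to absorb weakly and can co-elute with guanosine. Persistent 306.12 would need a retention time comparison with N1, N6 and 2′-O standards.

The pathway is inferred, and neither its rate nor the responsible purification step is known. I will therefore search every spectrum for all three forms before signing.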